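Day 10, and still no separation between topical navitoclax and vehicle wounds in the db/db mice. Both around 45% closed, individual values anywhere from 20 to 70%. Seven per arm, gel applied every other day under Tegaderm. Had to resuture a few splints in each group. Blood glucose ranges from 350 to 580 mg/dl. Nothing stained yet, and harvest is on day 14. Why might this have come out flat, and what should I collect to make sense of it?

Noise could easily be hiding an effect: with that spread, seven per arm only reliably detects differences of roughly 25 to 30 percentage points. Loose splints are my first suspect, so retrace blind and plot closure against splint failure and glucose. Next come poor delivery, then too few senescent cells to matter.

On day 14, bisect each wound. Fix half for epithelial gap, granulation tissue, p21 and lamin B1. Freeze the rest for SA-β-gal, p16/Il6 qPCR and drug levels. Take unwounded skin and blood too, since low platelets suggest systemic exposure.

If senescence markers are high in both arms, fix dose or formulation. If low in both, try older mice. If navitoclax lowered them without improving histology, try dosing from day 3 or later, with more mice and sturdier splinting. That may spare early p21-positive cells that help closure. Their benefit varies and may not hold in diabetic wounds, so check against a day 0 start.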